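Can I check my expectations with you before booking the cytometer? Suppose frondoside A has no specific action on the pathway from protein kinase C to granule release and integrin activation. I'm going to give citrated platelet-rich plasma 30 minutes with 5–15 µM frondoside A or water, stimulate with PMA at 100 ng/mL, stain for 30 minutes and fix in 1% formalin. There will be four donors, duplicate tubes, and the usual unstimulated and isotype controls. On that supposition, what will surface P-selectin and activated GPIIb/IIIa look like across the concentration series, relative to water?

If this experiment misled you, the likeliest cause would be membrane damage. Frondoside A is a saponin, and damaged platelets might fail to activate GPIIb/IIIa, mimicking specific inhibition. Isotypes and untreated resting platelets wouldn't reveal that, and fixation would obscure it.

For that to matter, a substantial fraction of platelets would need to be injured. Low micromolar saponin can do this to washed cells, but yours are in plasma. Roughly 500 µM albumin and around a millimolar of unesterified lipoprotein cholesterol compete for at most 15 µM compound, and that cholesterol pool far exceeds the platelets' own. The membranes should therefore see only a small share of the dose, making extensive killing in 30 minutes unlikely, provided you pretreat before diluting the plasma. Injury would probably also show as altered scatter or lost platelet events.

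On your supposition, expect an essentially flat series. PMA should raise both P-selectin and activated GPIIb/IIIa well above the unstimulated level, and both should stay near 100% of the water response at 5–15 µM, within tube-to-tube scatter. Donors will differ in absolute signal, but I wouldn't expect a consistent dose trend. Go ahead and book the cytometer.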